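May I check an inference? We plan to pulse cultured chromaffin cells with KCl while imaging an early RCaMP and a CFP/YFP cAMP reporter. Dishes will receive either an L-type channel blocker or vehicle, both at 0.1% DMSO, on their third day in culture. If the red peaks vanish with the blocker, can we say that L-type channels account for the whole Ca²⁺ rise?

Solvent effects are the usual objection, but your matched DMSO covers them.

The harder matter is claiming that nothing is left over. A remainder below an indicator's useful range gets counted as zero, which inflates the share assigned to whatever was blocked. Here, RCaMP could overlook small spikes through other channels.

RCaMP can certainly miss persisting spikes in KCl-pulsed MIN6 cells under H89, probably owing to its micromolar Kd. Whether it does so in your preparation needs checking.

Image the much higher-affinity YC-Nano50 alongside RCaMP in parallel cultures, leaving out the cAMP reporter because it uses the same fluorophores. Give identical pulses with and without blocker, keeping it present during washes, and confirm that both indicators follow the vehicle pulses. Reversible, pulse-locked YC-Nano50 rises above buffer-only controls would show that spikes survive the drug. If both traces are flat, make sure that YC-Nano50 has room to rise from rest before reporting no detectable spikes.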